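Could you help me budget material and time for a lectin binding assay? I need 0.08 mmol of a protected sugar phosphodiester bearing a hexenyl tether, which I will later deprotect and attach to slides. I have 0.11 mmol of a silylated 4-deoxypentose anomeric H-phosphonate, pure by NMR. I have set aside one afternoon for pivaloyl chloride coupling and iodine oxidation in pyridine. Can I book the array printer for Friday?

Hold the booking and make more precursor. Pyridine may substitute for the activated phosphorus group on such a reactive sugar, leaving substantial N-glycosyl pyridinium salt with no tether to print. Run the coupling in bulkier 2,6-lutidine, and make up the iodine in lutidine/water too. Schedule roughly a day for coupling, with ³¹P NMR deciding the endpoint. At about 40% yield, you need at least 0.2 mmol of H-phosphonate. That estimate is borrowed from a related sugar, so check it with a pilot reaction before choosing a date.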